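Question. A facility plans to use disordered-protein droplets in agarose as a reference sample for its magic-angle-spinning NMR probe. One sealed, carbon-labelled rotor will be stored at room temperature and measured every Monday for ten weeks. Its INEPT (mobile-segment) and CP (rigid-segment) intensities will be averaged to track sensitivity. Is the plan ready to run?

Model answer. The plan attributes a signal to one source, the instrument, although it also depends on a sample property that may drift. Whenever a second trait feeds a score, cases with more of it are overrated. In visual search, for example, easily distracted people score highly for learning to ignore a location, partly because they have more distraction to overcome.

Here the second trait is molecular motion, and the cases are successive Mondays. An ageing sample could make the probe seem better, or hide a real decline.

Such droplets can begin forming solid within hours, raising CP. INEPT need not fall in compensation: after a small dip, it can rise and sharpen for weeks, outlasting CP growth, probably because the remaining liquid protein tumbles faster. This is not found consistently across laboratories and should be checked locally.

The facility should track sensitivity with a stable standard, such as adamantane. Against that, it should measure the droplets at packing, repeatedly for two days and then weekly, recording linewidths and keeping separate curves for INEPT and CP.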